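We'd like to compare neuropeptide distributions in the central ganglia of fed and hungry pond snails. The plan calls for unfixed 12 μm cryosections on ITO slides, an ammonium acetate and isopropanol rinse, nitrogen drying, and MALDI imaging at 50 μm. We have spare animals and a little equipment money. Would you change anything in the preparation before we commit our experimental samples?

Spend a few spare snails checking whether your sections survive drying. Rinsed, unfixed planarian sections crack under nitrogen or in a desiccator, and supercritical CO₂ minimizes that. The support is purely visual, however, and comes from 20 μm sections on silicon, so it may not carry over to snails on ITO.

Rinse adjacent sections from each animal. Dry some as planned and others after a longer isopropanol soak, since extra solvent time might stiffen tissue. Photograph before and after, then image. If either gives intact ganglia and good peptide maps, use it.

If both crack, borrow a supercritical dryer. Immerse freshly rinsed sections in 10 ml of 100% isopropanol, and introduce bone-dry liquid CO₂ slowly for 90 s, then at the regular rate for 30 s. Purge for 4 min, maintain more than 1200 psi and 31 °C for 4 min, release slowly to 550 psi, and vent before adding matrix.

Compare these with their conventionally dried neighbors. Spend the equipment money only if cracking falls while peptide signal and localization hold up.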